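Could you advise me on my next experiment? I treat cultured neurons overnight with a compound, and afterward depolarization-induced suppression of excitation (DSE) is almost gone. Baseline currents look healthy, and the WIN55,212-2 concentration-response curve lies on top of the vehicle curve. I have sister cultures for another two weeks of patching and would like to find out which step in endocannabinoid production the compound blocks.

Keep CB1 on your list of suspects. WIN is so efficacious that it can act normally, probably through spare receptors, when the natural transmitter barely works.

Spend your first week on 2-AG and THC curves in both groups. Bath 2-AG bypasses synthesis, so start at 0.1–10 µM and extend until both curves plateau. THC, a partial agonist that needs most of the receptors, should span 0.01–1 µM. Stimulate at 0.1 Hz, including for WIN, since faster rates blunt partial agonists. Compute 100 × (1 − drug amplitude/baseline amplitude), then compare logistic EC50s and maxima.

If 2-AG is weaker, retest a submaximal dose in 1 µM JZL184, confirming that the blocker prolongs DSE. A remaining deficit argues against faster breakdown. Check specificity at adenosine A1 receptors with 30 nM capadenoson and 10 nM cyclopentyladenosine.

Weak 2-AG and THC responses mean reduced CB1 function. Pursue supply if all three cannabinoids work normally. Experience with this masking varies between labs, so let your own side-by-side recordings decide whether it applies.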